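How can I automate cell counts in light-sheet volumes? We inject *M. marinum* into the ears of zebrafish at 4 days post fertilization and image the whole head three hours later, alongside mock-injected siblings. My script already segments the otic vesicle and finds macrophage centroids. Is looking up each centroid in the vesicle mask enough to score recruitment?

Expand the mask first. At 4 days, macrophages enter the vesicle less readily than at 3 days and collect around it, so your lookup would discard responding cells.

Use a distance transform to plot macrophage density outward from the wall in infected and mock-injected wild types. Dilate the mask to where those profiles meet, and lock that distance. Export interior and shell counts, then score recruitment as their mean sum in infected fish minus that in mocks. Support for this pattern is qualitative, so overlay the mask on a few movies to check coverage.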